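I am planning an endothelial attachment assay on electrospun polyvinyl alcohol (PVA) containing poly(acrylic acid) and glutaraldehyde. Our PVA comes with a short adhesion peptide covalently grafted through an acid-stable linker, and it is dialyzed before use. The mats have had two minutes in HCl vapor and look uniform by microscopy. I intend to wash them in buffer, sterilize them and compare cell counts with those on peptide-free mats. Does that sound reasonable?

Attachment counts on these mats reflect how much peptide remains available when the cells arrive, since PVA itself offers little grip. When free peptide is merely mixed into the spinning solution, acid curing does not secure it, and an initial water wash carries it off. Such mats need 12 hours in 1 M NaOH before any rinsing. Your peptide is already bonded to the polymer through a linker that tolerates the cure, so that route of loss is absent. Go ahead with buffer.

Wash until the acid is gone and the pH is steady, then mount, sterilize and equilibrate in warm medium. Handle the peptide-free mats identically. Because the recipe contains glutaraldehyde, test a membrane extract for cytotoxicity and quench if needed.

Seed the same number of cells on each surface. After a few hours, shake the plate for 10 minutes at 50 rpm to dislodge weakly held cells, and count both fractions. Look again over the next two days to see whether the grafted mats support a spread layer.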